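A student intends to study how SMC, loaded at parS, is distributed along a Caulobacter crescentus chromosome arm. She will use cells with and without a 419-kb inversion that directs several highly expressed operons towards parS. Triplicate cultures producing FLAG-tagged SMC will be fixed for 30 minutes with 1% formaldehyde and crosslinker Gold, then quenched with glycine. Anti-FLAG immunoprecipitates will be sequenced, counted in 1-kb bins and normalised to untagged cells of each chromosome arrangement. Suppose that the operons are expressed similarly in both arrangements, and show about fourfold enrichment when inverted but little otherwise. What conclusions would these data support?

Highly transcribed genes can appear spuriously enriched in ChIP, so the first concern is that these peaks reflect sticky, polymerase-rich DNA. To explain the result, that background would have to rise about fourfold on inversion, and only in tagged cells. Yet the operons have the same sequences and similar expression in both arrangements, and each has its own untagged control. An expression-driven artefact should appear in both orientations, so it is an unlikely explanation.

Inversion also changes each operon's distance from parS, which could alter how much SMC reaches it. That would tend to shift the broad baseline across the segment. It would not readily produce fourfold peaks localised to the operons, and comparison with their flanking bins will distinguish the two patterns.

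The data would support orientation-dependent accumulation of SMC at highly expressed operons transcribed towards parS. The likeliest interpretation is that SMC travelling outwards from parS is slowed or stalled by head-on transcription, while passing co-directional transcription more easily. The enrichment measures occupancy, so it does not give a fourfold change in speed, prove direct contact with RNA polymerase or establish loss of arm alignment.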